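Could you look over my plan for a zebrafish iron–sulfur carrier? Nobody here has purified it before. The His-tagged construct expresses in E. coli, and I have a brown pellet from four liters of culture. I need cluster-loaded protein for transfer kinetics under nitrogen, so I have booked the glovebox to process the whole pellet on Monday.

Split that pellet, purifying half in air and half anaerobically with identical buffers. Some carriers, such as His-tagged mouse ISCA1, can precipitate anaerobically yet remain loaded in air. Experience varies between labs, so test yours.

Compare UV-visible spectra first, because oxygen can change a cluster without removing it. If they differ, default to the glovebox. If they match, choose whichever gives more soluble, cluster-loaded protein. If only air works, verify the cluster type by whole-cell Mössbauer spectroscopy of induced and uninduced ⁵⁷Fe-labeled cultures. Keep the kinetics under nitrogen regardless.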